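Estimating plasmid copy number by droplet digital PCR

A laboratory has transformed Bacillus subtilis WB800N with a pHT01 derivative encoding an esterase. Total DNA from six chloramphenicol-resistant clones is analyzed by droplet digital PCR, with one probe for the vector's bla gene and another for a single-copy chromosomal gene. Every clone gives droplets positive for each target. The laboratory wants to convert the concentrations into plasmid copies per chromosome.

The ratio of bla to the reference counts plasmids only if bla occurs nowhere else. WB800 and WB800N carry a pBR322-derived plasmid integrated at ispA, containing bla, the ColE1 origin, much of tetA, and cat, which neo disrupts in WB800N. Untransformed cells should therefore give a ratio of roughly one. Run them alongside the clones.

Subtracting that background is not enough. The vector can recombine with these sequences, producing resistant cells without free plasmid. An esterase probe avoids the host signal but still counts integrated cassettes.

Establish that free plasmid exists before assigning it a copy number. Treat each clone and the host with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep. Run uncut and digested samples beside the original construct. Accept clones showing free plasmid and every expected fragment, both absent from the host. Quantify these with a vector-insert junction assay, and test for chromosome-vector junctions if an additional integrated copy would affect your conclusion.

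For new work, choose a host without vector remnants, such as KO7.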